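Anyone running a base-editing screen would expect permanent DNA edits to keep accumulating. Yet the edited fraction can fall after about three weeks, possibly because the editor is toxic and cells with little activity overtake the rest.

Yeast geneticists likewise trust big colonies. When an editing plasmid carries the GAL1 promoter twice, however, these are often unedited, probably because recombination has removed the burdensome machinery. In both cases, growth seems to reward escape from the treatment.

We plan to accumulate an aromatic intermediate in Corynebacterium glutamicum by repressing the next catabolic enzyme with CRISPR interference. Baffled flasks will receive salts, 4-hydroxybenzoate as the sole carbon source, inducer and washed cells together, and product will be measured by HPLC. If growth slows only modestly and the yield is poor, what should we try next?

This plan also applies a cost throughout the culture's expansion. Weakly repressed bacteria, like the big colonies, could take over, consuming the intermediate and discrediting a good guide. Unlike the yeast, they may be genetically unchanged, so picking another colony need not help.

Try inducing later, since a head start does not guarantee stronger repression. In Pseudomonas putida, delay can give more product and a nearly twofold lower minimum growth rate, for reasons still unproven. To see whether Corynebacterium agrees, add the same dose in early exponential growth, while blank-corrected density is below one-eighth of its expected plateau. This leaves three doublings for existing enzyme to thin out. Compare product and minimum growth rate with flasks induced at inoculation.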